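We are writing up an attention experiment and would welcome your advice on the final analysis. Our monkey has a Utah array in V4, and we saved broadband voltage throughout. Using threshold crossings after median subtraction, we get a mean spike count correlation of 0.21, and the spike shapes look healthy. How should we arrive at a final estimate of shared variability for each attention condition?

Redetect your spikes first. Shared background survives median subtraction and can inflate correlations through simultaneous crossings, even with healthy shapes.

Decompose the covariance of your high-passed, median-subtracted voltage X as EΛEᵀ, and build the whitening matrix W = E(Λ + εI)^(−1/2)Eᵀ, keeping ε small. Find events exceeding 3σ in WX, then rebuild W from X without them. Apply it to all of X and threshold near −6σ of the whitened background.

Support for this is limited, so confirm that coincidences within ±0.5 ms approach chance, and compare old and new correlations at matched rates.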